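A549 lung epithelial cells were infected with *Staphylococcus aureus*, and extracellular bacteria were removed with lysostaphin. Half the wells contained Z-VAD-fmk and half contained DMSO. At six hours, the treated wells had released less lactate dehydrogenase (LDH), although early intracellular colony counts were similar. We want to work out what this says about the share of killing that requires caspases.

LDH escapes when cells rupture, and cytosolic *S. aureus* hastens rupture through its protease staphopain A, causing apoptosis-like death. Z-VAD-fmk inhibits purified staphopain A as well as caspases, so either target could lower LDH. Early counts cannot distinguish them, because invasion and early growth do not need staphopain.

It follows that each target must be removed separately. Subtract matched uninfected values, then calculate protection = 1 − (drug LDH / vehicle LDH) for wild-type, staphopain-deficient and complemented strains, waiting for measurable mutant lysis. Persisting protection implies another target. Lost protection leaves downstream caspases possible, so test caspase knockouts too.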